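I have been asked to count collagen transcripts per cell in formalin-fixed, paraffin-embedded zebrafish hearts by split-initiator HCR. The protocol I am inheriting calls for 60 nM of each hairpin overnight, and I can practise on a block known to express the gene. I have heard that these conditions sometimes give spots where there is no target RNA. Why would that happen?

Overnight amplification at 60 nM can indeed add nonspecific spots to paraffin sections and inflate counts, but I have only candidate explanations. Perhaps surplus hairpins lodge in the tissue, or start forming chains with no initiator. Or perhaps probes left in the wrong places set off ordinary amplification. The distinction matters, since in that last case using less hairpin could fade my collagen spots along with the false ones.

I can choose a concentration without settling the cause. I'll take four neighbouring sections from the practice block and amplify overnight, two at 60 nM and two at 6 nM, leaving the probes off one of each pair. Those two reveal signal that needs no probe. A fifth section, given no hairpins, will show the heart's own fluorescence. All five get the same quenching and exposure.

Should neither concentration give clear spots on a quiet background, I'll try 20 nM or fewer hours at 60 nM. My first choice is 6 nM, and I'll adopt it if the collagen spots survive with little background.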